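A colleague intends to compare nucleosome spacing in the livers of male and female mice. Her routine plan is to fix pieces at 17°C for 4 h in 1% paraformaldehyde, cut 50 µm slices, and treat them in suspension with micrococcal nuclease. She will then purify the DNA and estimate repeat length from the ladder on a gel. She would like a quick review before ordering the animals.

The thickness would deserve an objection if these slices were headed for Hi-C, where restriction digestion of floating fixed liver is poor beyond about 10 µm. Her sole digestion, though, uses micrococcal nuclease, which works well at 50 µm after this fixation. The ladder could not vouch for a restriction enzyme, but she wants it only for the nucleosome spacing that it shows directly. Thinner slices would add handling without solving any problem she has. The plan is approved at 50 µm.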